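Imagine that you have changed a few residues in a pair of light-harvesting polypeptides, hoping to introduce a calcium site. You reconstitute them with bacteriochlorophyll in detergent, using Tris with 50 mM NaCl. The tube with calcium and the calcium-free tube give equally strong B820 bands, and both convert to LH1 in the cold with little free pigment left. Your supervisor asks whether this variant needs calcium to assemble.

When would that salt worry us? It would matter if the calcium-free tube showed little or nothing, because modest ionic strength can hide weak assembly and make helpful calcium look indispensable. Then we would retest near 0.02 M without added salt. But look at your calcium-free tube. It is full of assembled complex, so the salt has not hidden the answer. You can read the comparison in the usual way, with no change of buffer. Tell your supervisor that this variant assembles without calcium and gains no yield from it under these conditions.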